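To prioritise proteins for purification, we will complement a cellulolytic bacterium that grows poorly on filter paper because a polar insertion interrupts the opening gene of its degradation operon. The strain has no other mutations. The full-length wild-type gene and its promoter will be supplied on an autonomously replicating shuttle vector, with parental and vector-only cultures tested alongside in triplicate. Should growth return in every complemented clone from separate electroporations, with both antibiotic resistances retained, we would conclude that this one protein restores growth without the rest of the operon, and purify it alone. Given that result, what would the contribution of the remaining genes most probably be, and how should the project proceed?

What would restored growth show? The insertion is polar, so the mutant lacks the first protein and expresses the downstream genes poorly. The proposed conclusion requires those genes to stay off after complementation. Do I know that they would?

Could the vector alone improve growth? The vector-only culture covers that. Could a chance suppressor do it? That is unlikely in every independent clone when the controls stay poor. Could the insertion simply have been lost? Its retained resistance argues against that.

What else does the plasmid bring? It carries a long stretch of DNA identical to the chromosome, along with the native promoter. Autonomous replication does not prevent recombination. Suppose one crossover occurs within the gene, downstream of the insertion. The plasmid's promoter and an intact first gene now sit directly ahead of the remaining genes. The whole operon is rebuilt. The interrupted copy and the vector stay in the chromosome, so both resistances persist.

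Would that happen in every clone? It easily could. Each culture contains many cells with the same opportunity, and filter paper strongly selects any that regain the operon. Separate electroporations would repeat the outcome. The empty vector lacks the homology, so it cannot control for this.

Is true sufficiency still possible? Yes, if enzymes encoded elsewhere cover the downstream functions. But cellulose breakdown usually takes several cooperating proteins, and this result would not show that these ones are dispensable.

My expectation is that the remaining genes are contributing, most probably after plasmid integration has restored their expression. I think that is more likely than rescue by one protein, though I can't be certain. I would not commit to purifying it alone. First, test cells taken from the grown filter paper cultures by PCR across the predicted integration junctions. Second, measure downstream transcripts in those same cultures against the mutant and wild type. Keep the downstream proteins on the purification list unless growth returns with the locus unchanged and those genes still off.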